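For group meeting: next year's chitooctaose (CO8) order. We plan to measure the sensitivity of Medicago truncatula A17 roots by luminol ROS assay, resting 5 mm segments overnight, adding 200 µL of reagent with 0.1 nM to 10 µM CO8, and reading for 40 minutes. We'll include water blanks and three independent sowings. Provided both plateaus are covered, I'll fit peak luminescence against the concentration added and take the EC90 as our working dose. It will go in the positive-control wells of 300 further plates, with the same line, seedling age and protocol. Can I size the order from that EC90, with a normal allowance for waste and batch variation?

I would expect an EC90 measured this way to carry over to the later plates. For it to fail, the dose that works in the pilot would have to mean something different in production, so I am looking for a way that could happen.

The best candidate is loss of free CO8. Root chitinases can cleave it, and tissue or plastic may bind some, so the concentration added could overstate what the receptors see. That would matter if I wanted a binding affinity or planned to change the volume or amount of tissue. Here the line, seedling age, segments and protocol stay the same, so those losses are already built into the curve. The concentration added is also exactly the quantity I need for purchasing.

Peak luminescence might plateau because the oxidase or detection chemistry saturates before the receptors do, but that still gives a usable positive control. The overnight rest lets wound responses subside, 40 minutes should capture the burst, and water blanks define the background. CO8 has limited solubility, but 10 µM is only about 16 µg/mL. An EC90 is less precise than an EC50, although requiring both plateaus and using three sowings should pin it down well enough for an order.

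The quantities are forgiving too. At roughly 1,640 g/mol, a 200 µL well takes about 0.33 µg for each micromolar of working concentration. If, for illustration, the EC90 were 1 µM and each plate had eight control wells, 300 plates would use about 0.8 mg.

Yes, I am confident the order can be sized as planned. Multiply the EC90 by 200 µL, the total number of control wells and the molecular weight, then add the normal allowance for waste and batch variation.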